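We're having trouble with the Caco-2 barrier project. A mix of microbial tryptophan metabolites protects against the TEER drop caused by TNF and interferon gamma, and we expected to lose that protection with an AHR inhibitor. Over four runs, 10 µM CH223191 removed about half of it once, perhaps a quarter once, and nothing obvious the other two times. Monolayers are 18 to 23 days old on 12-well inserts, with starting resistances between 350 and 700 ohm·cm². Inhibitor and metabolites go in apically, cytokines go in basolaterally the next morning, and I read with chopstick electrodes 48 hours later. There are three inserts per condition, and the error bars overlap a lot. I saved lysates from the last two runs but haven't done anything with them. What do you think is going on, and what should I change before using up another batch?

My best bet is that TEER noise is obscuring a partial AHR contribution. Check the lysates before using more inserts: measure CYP1A1 by qPCR, or by western if they're in protein buffer. Induction that CH223191 abolishes, with protection intact, suggests another pathway. Persistent induction means incomplete blockade. No induction is inconclusive this late, especially with cytokines suppressing CYP1A1.

- Measurement and monolayer variation are the likeliest problems. Use one age, around 21 days, and balance starting TEER across groups. Equilibrate plates for a fixed time, average three electrode positions, subtract blanks, and normalize each insert to its baseline. Use five or six inserts per condition, reading at 24 and 48 hours.
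- Blockade may be incomplete, since CH223191 inhibits some ligands poorly. Add it to both chambers an hour before the metabolites and refresh daily. Compare it with 1 µM GNF351 in ordinary wells first, measuring CYP1A1 at six hours.
- Some protection may be AHR-independent. If your mix contains indole-3-propionate, PXR is a candidate, so test the components separately.

Next run, include vehicle, cytokines, and cytokines plus metabolites, each with and without inhibitor at matched DMSO. Finish with 4 kDa FITC-dextran flux on the same inserts for a second barrier readout. If it remains ambiguous, move to AHR knockout cells.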